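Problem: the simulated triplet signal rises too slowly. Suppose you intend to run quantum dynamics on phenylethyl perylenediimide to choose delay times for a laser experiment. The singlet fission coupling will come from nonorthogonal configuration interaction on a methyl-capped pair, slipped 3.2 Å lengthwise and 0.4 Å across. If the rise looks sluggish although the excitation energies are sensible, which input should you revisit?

Revisit the coupling before adjusting any dynamics parameters. For this dye in this geometry, methyl caps give a computed coupling roughly 40% below the full-chain value, with hardly any change in excitation energies. Where the rate follows the coupling squared, that alone stretches the rise time nearly threefold. Hydrogen caps share the error, so they make a poor cross-check.

Put at least ethyl on every imide nitrogen, following the crystal orientation and preserving the slips and spacing. This restores the coupling to within about a tenth. Recalculate the triplet-pair energy minus the singlet energy too, since an increase of several hundredths of an electronvolt can offset the stronger coupling at room temperature.

A user asks, "Does anyone actually know why the chain matters?"

The probable reason is that hydrogens on the chain touch the neighbouring molecule's π core, though that has not been proved. Ethyl works in this packing whatever the explanation turns out to be. Rerun the dynamics with the ethyl parameters and choose your delays from that run.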